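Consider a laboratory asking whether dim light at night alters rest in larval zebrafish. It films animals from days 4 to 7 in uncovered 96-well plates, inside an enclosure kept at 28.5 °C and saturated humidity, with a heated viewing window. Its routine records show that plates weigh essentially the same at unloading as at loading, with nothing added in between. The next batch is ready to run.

Long recordings usually call for optical adhesive film, with bubble-containing wells excluded, because open wells lose water and their salinity swings with every refill. That reasoning depends on evaporation. In this enclosure the air is saturated, and the constant plate weight confirms that the water stays put. Salts therefore do not concentrate, and nobody needs to disturb the animals with top-ups. The laboratory should load the next batch uncovered as usual, maintain the same humidity under both lighting schedules, and compare sleep between the groups.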